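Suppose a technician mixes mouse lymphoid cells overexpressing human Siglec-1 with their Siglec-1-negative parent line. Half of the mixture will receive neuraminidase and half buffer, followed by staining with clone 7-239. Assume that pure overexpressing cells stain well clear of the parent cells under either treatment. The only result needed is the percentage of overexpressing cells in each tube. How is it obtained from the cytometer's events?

Rejecting these percentages because of the neuraminidase would confuse a change in brightness with a change in cell count. Surface sialic acids do hinder 7-239 on this kind of cell, and digestion raises its signal while clone 7D2 moves only slightly. That matters when intensity is used to compare receptor abundance, a job for which 7D2 is the better reference. Here each cell only has to land on the correct side of a gate.

Start with the origin of the positive events. Let p be the true fraction of overexpressing cells, s the fraction of those cells above the gate, and b the fraction of parent cells above it. The measured positive fraction is:

m = p × s + (1 − p) × b.

Rearranging gives:

p = (m − b) / (s − b).

Brightness enters this expression only by changing s or b. The two populations are well separated under both treatments, so a gate between them makes s essentially 1 and b essentially 0. The expression reduces to p = m. A positive cell that becomes brighter is still counted once.

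To apply this, stain the mixtures and pure samples of each line with 7-239 for 30 minutes at 4 °C, giving the pure samples the same enzyme or buffer treatment beforehand. Wash them and acquire all tubes at the same settings. Select live single cells, since a doublet containing one cell of each type would register as one positive event. For each treatment, place the gate in the gap between the pure populations. Then divide the events above it by all live single events and multiply by 100.

A second clone would add nothing to this calculation. The technician should use 7-239 as planned and report the gated percentages directly.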